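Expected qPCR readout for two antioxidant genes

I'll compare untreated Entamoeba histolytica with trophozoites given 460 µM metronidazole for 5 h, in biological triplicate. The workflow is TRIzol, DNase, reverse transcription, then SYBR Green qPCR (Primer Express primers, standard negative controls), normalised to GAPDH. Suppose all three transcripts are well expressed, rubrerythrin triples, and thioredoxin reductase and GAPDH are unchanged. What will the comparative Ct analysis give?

The comparative Ct method subtracts the GAPDH Ct from each target Ct to give ΔCt, then subtracts the untreated ΔCt from the treated ΔCt to give ΔΔCt. With amplification close to a doubling per cycle, relative expression is 2^(−ΔΔCt). Because GAPDH is unchanged, normalisation simply corrects for differences in input.

SYBR Green would also report primer dimers or off-target products, but these would need to supply a substantial share of the fluorescence at threshold to shift the result. That is mainly a risk with scarce templates. These well-expressed transcripts should cross threshold long before dimers accumulate, the designed primers make competing products unlikely, and the negative controls would reveal appreciable dimer formation.

Tripling the rubrerythrin template brings its normalised Ct forward by log2(3), or about 1.58 cycles, while that of thioredoxin reductase stays put. Allowing for ordinary replicate scatter, the analysis will give a ΔΔCt of about −1.6 for rubrerythrin, meaning threefold induction, and a ΔΔCt near zero for thioredoxin reductase, meaning a relative expression of about 1.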